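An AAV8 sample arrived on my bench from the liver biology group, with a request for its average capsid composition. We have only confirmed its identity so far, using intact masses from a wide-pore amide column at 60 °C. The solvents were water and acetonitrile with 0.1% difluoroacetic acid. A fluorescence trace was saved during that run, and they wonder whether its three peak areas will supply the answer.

Those areas are usable only if VP1 and VP2 were properly separated. With AAV2, running amide-HILIC this hot can assign so much VP1 fluorescence to VP2 that their ratio falls by something like half and their ranking swaps. The trace can still look respectable and reproduce well. Running near 25 °C improves that separation, although I cannot assume AAV8 behaves identically.

My starting point will therefore be 25 °C with a shallow, descending acetonitrile gradient, extended enough to catch late peaks. I will then put the same sample through at 45 and 60 °C, confirming peak identities by mass. If one of the pair grows at the other's expense while their total barely moves, I am looking at overlap. A stable VP3 value offers no reassurance about them.

I will keep whichever temperature best resolves the pair with acceptable recovery and carryover. Only then will I divide areas by AAV8's own tryptophan counts, normalize to 60 subunits and compare with intact MS, treating both as estimates.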